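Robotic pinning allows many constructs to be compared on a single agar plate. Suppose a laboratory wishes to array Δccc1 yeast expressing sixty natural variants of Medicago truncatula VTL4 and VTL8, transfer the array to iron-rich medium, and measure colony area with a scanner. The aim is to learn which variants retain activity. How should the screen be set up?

Build the array in DY150 Δccc1, a W303 derivative. VTL4 and VTL8 partially rescue this strain but give no rescue in BY4741, the familiar choice for arrays, where working and defective variants could look alike.

Pin onto selective galactose agar with and without 5 mM FeSO4, and confirm that the reference proteins outgrow empty vector at your pinning density. Because rescue is partial, measure each variant's gain over the empty-vector mutant without demanding wild-type colony size. Treat any negative obtained in BY4741 as undecided, and put that variant on the DY150 array.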